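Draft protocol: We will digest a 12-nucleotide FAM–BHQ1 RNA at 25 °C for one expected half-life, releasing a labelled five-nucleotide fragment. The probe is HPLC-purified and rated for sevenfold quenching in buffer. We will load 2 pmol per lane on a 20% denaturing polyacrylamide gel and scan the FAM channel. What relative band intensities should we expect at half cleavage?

Comments: Overlapping bands need not worry you, since a 20% gel readily resolves a fragment so much shorter. The weaker point is forecasting behaviour in one medium from a rating made in another, which pulls the forecast toward the original medium. Bacteria that outgrow a diamide dose in broth, for instance, can fail entirely on agar, probably because they no longer clear it collectively.

Your buffer rating predicts an intact band one seventh as bright as product. Anything stronger would tempt you to blame slow enzyme or faulty probe.

Expect something nearer 60%, though that estimate comes from a single probe. BHQ1 can lose most of its effect in the gel, probably through chemical modification, and a sevenfold correction would then make half cleavage read as about 20%. Add these steps:

1. Locate intact probe with no-enzyme and inactive-enzyme lanes, and judge probe quality separately in solution.
2. Run 2 pmol each of intact and fully cleaved probe, scanning before staining.
3. Subtract background and divide cleaved by intact intensity to obtain f.
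4. Convert product and substrate signals to fraction cleaved with P/(P + f × S).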